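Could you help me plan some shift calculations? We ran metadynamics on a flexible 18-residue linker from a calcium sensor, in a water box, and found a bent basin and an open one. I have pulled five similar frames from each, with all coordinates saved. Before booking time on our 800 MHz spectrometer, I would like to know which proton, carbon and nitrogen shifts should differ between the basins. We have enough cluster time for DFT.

Most people would keep the nearest waters, since they improve absolute amide proton shifts. But each frame freezes a different water arrangement, and with five frames that scatter can hide most differences between basins, however they were sampled. Use continuum solvent alone.

1. Relax each peptide with PM7 inside its frozen first water shell, then delete the waters.
2. Run UCBShift-X, SPARTA+ and PPM first. They cover fewer nuclei but tend to separate states at least as well as DFT.
3. Compute GIAO shieldings with ωB97X-D3/cc-pVDZ and COSMO (ε = 78.4). Convert them using δ = σ(ref) − σ + δ(ref).
4. From each basin's mean and standard deviation s, calculate S = |mean_A − mean_B| / √[(s_A² + s_B²)/2]. Score every nucleus, because atom type is a poor guide.
5. Keep those above 3.29, preferably by several methods. Be wary of amides that trade water for an internal hydrogen bond.

Better separation does not prove accuracy, and results vary between labs. Repeat a few residues with waters retained and see whether s grows.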